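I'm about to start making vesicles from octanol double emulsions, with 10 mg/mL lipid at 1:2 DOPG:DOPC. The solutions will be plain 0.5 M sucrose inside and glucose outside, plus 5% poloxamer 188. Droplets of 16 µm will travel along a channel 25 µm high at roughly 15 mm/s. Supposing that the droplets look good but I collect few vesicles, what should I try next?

You're asking one additive to suit two stages, making a shell and then thinning it to a membrane. What steadies the first can wreck the second, possibly because uneven coverage creates a sideways pull. Handsome droplets could thus persuade you that the surfactant is fine, or that more would help, when it is causing the loss.

With no glycerol present, 5% poloxamer can rupture vesicles during dewetting. This isn't universal: labs get anything from nearly no survivors to consistently intact vesicles, and the difference is unexplained. Diagnose a small batch first, with dye inside and a fluorescent lipid. Loose oil, a bright background and few filled vesicles mean rupture, whereas persistent oil caps mean stalling.

For rupture, try 0.1% w/v poloxamer outside and 0.02% inside. Your other settings could then leave you with stalling. If so, move to 25 mg/mL lipid at 2:1 DOPG:DOPC, and lower the channel to about 13 µm, so that droplet diameter is 1.2 times its height. Slow the mean flow to around 1 mm/s and allow 30 seconds on the chip. These figures come from one setup, so treat them as starting points. If caps still cling, spin at 2,000 × g for one minute and recount the filled vesicles.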